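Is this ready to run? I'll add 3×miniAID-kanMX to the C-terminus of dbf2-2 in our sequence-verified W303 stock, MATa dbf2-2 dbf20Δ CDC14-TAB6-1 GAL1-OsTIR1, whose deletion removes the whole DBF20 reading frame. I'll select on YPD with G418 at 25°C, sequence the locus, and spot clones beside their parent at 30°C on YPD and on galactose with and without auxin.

Accidental integration into the paralogue's coding sequence can't happen, since you've removed it.

I did pause at an attachment going onto a fragile, essential protein. Additions can disable their carriers, as when a dye on the end of a guide RNA that Cas13 grips prevents RNA imaging, probably by disrupting folding or recognition. To kill a cell, though, the addition must leave less activity than that cell needs. In plain dbf2-2 dbf20Δ strains, that is probably why one or three miniAID repeats are lethal even uninduced.

Your stock already has CDC14-TAB6-1. This dominant allele frees Cdc14 more readily, reducing the need for Dbf2, and is known to support the three-repeat fusion in W303. So go ahead as written. Expect correct clones to grow on YPD and on galactose alone, and to stop proliferating on galactose plus auxin.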